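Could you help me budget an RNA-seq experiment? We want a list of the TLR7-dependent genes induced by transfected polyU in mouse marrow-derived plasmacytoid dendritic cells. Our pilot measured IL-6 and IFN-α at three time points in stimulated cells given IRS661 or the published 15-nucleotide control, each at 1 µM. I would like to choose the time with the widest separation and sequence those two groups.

Validate the reference group before choosing a time or paying for libraries. That 15-mer can stimulate mouse pDCs and amplify polyU-driven IL-6, even when agonist-driven IFN-α looks unaffected. Your widest gap could partly reflect control activity, and genes induced by the control could be mislabeled as TLR7-dependent polyU targets.

1. Order two fully phosphorothioated 20-mer scrambles with IRS661's base composition, avoiding its inhibitory motif, CpGs and guanine runs.
2. Repeat the pilot with vehicle and each oligo at 1 µM. Give each treatment medium, transfection reagent or complexed polyU, and assay both cytokines.
3. Keep a scramble that consistently remains at baseline without agonist and tracks vehicle with it.
4. Choose your time using 1 − (IRS661 response / vehicle response), after subtracting unstimulated vehicle values. Require a robust vehicle response and agreement when the scramble is the denominator.

Evidence on these controls is sparse, and two cytokines cannot establish that an oligo leaves every transcript alone. Budget for vehicle and scramble libraries, both with and without polyU, alongside your IRS661 samples.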